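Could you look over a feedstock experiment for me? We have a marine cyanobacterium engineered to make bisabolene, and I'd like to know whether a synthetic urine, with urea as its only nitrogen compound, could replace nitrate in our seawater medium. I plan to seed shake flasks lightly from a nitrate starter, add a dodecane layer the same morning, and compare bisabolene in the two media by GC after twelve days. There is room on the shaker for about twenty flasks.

Make the time of solvent addition part of the experiment. In the limonene producer Cyanothece PCC 7425, dodecane barely affects growth on nitrate but depresses growth and product when dilute urea cultures receive it at inoculation. If your organism shares that sensitivity, your two-way comparison would blame the urine for a loss that partly depends on how you collect the product.

1. Wash the starter twice in nitrate-free medium and inoculate all flasks at one density. Use your organism's normal salinity, light and temperature.
2. Dilute the urine to supply 1 mM urea, and give the controls 2 mM nitrate, which matches the nitrogen.
3. In each medium, add 20% (v/v) dodecane to one set at inoculation, add it to a second at 72 hours, and leave a third without any. Triplicates take eighteen flasks.
4. Repeat the nitrogen doses on days 4 and 8. Small feeds are a sensible starting point, since urea doses above 2 mM reduce biomass in PCC 7425.
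5. Follow OD750 in the aqueous phase of every flask.
6. On day 12, calculate recovery as bisabolene concentration in the dodecane × dodecane volume ÷ culture volume. A per-cell figure can look healthy when the culture has hardly grown.

Read the solvent-free flasks first, using them for growth only. Poor growth on urine there points to the medium, while any further loss in overlaid urine flasks points to the dodecane.

In PCC 7425, the three-day wait helps but leaves yield at no more than roughly half that on nitrate. If that help comes from higher cell density, a different inoculum could change the best timing, so use the density you intend to keep.

Should the immediate overlay leave growth essentially intact, keep it. Otherwise, judge the urine using whichever timing recovers more bisabolene per litre.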